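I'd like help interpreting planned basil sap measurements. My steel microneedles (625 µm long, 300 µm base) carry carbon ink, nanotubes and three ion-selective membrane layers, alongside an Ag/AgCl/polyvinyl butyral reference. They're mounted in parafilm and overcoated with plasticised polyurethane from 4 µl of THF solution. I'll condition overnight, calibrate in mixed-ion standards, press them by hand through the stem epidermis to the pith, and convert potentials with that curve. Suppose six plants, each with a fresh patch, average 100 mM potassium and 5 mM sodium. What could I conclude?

A cell in the needle's path is first compressed and then ruptured, releasing vacuolar and cytosolic contents within seconds. These mix with cell wall fluid and sap from any cut vessels. A potassium ion reaching the electrode has therefore probably just left a cell. Over the following minutes, surviving neighbours leak and reabsorb ions as the wound response develops, but an early, stable reading should still approximate local tissue sap. This matters for naming the sample: roughly 100 mM potassium is ordinary for cell contents, whereas xylem sap typically holds much less.

The ion must then meet a membrane that still behaves as it did during calibration. The epidermis and vascular ring press and rub against the entering needle and could strip its coating. However, young basil stems are fairly soft, the path is under a millimetre, and polyurethane is a tough, flexible covering. Each patch also enters only once. At about 59 mV per decade, a twofold error requires a shift of about 18 mV, whereas a few millivolts from minor wear would give roughly 10 to 20% error. Serious tearing would more likely produce noisy, drifting or discordant potentials than similar stable readings across six patches. Returning the patches to the standards afterwards is a simple check, and coating damage is unlikely to overturn the result.

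Sodium arrives at its membrane outnumbered twentyfold by potassium. With a rough selectivity coefficient of 0.001 to 0.01, potassium would add 0.1 to 1 mM of apparent sodium. Mixed standards containing realistic potassium largely account for this.

The supported conclusion is that stem sap at the puncture sites contains approximately 100 mM potassium and 5 mM sodium, a plausible twentyfold excess for basil without salt stress. Using the prior calibration is reasonable. The values describe mixed, largely cell-derived sap and should not be assigned specifically to xylem, phloem or undisturbed apoplast.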